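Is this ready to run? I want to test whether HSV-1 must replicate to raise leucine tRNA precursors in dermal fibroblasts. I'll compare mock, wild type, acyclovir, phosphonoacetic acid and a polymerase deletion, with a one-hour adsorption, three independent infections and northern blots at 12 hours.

Your three tests rest on one assumption, that disabling the enzyme changes nothing relevant except replication. If a shared premise fails, everything built on it fails together. Bacterial taxonomists see this when several tree-building programs return the same wrong genus from one faulty alignment.

All your blocks also slash total viral RNA. That is possibly why they prevent tRNA induction, and you could end up reporting a replication requirement that doesn't exist.

Before starting, add ICP4-deficient HSV-1. It doesn't replicate, but transcribes abundantly and induces tRNA in lung fibroblasts at 12 hours, so it may well do so in your cells. Verify the lack of amplification by genome qPCR, and confirm your precursor result by another method. Then compare viral RNA across all arms by sequencing, normalizing to spike-ins added to equal total RNA before ribosomal depletion.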